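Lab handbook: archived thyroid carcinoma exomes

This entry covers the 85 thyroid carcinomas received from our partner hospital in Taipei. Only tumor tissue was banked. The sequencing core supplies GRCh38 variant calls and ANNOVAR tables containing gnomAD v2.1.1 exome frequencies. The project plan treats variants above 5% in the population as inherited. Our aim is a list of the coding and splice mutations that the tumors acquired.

1. Normalize the calls and reannotate with current East Asian frequencies. This matters most, because the core's release can omit very common alleles, which then resemble recurrent mutations. Keep blanks distinct from zeros.
2. Remove anything above 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Taiwanese panel. Each has gaps, including the local one.
3. Run both exome releases on identical calls and record 100 × (new removed − old removed) / old removed. Roughly a quarter more removals is plausible, but the evidence is limited. Split the gain by variant type and by previously missing versus below cutoff to see its source.
4. Check frequent survivors and finalists against another local resource, which may know additional polymorphisms.
5. Review quality flags and allele numbers for removals, since real mutations can be lost. Compare with identically processed, ancestry-matched normals if obtainable.
6. Flag candidates when over half their carriers have allele fractions of 40–60%, as inherited heterozygous variants often do. Only matched normal tissue can confirm somatic origin.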